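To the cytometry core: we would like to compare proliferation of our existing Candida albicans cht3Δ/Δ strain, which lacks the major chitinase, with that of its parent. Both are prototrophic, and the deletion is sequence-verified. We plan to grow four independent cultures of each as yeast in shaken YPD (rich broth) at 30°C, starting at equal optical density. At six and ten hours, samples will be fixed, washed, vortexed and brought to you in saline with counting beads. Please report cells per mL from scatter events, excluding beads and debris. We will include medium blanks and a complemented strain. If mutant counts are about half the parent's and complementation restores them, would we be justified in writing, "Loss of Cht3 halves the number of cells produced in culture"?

The cytometer will record one scatter event for each particle crossing the laser, and the beads will convert that to particles per mL. To call those cells, I need the number of cells per particle to be similar in both strains.

The other concerns seem covered. Prototrophy removes nutritional marker effects, blanks identify medium debris, and sequence verification with complementation ties the phenotype to CHT3. YPD at 30°C should keep hyphae rare, and four independent cultures should resolve a twofold difference.

But what does this enzyme do? Chitinase digests the septal chitin that holds mother and daughter together after cytokinesis. Without the major chitinase, I expect cells to keep dividing but remain in pairs, chains or clusters. Washing and vortexing can disperse loose aggregates, but will not reliably break a shared wall, and fixation will preserve it. A chain of four cells would then register as one event.

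If the mutant averaged twice as many cells per particle as the parent, identical proliferation would give half the count. Complementation would restore separation and therefore the count, so it cannot distinguish the explanations. The deficit could also appear at both six and ten hours. Gating on singlets would discard the very cells in question, and colony counts would again score each cluster once. Equal starting optical density roughly matches biomass, but does nothing about this.

A real growth defect remains possible, but I would need to count the cells within the particles to see it. I can do that on the same fixed samples by staining walls and septa with calcofluor white, scoring a few hundred particles per culture with a consistent rule for buds, and multiplying events per mL by mean cells per particle.

I would not write the sentence from scatter counts alone. I will add that microscopy for all three strains and claim halved cell production only if the corrected counts still show it.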